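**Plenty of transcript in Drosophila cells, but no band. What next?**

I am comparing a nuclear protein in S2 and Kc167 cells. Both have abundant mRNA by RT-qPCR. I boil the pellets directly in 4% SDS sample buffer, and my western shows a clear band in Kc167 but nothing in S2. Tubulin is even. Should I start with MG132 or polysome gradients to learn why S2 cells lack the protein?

**Best answer**

Before either, check whether adding 300 mM NaCl to your sample buffer brings up a band. Even 4% SDS can recover a protein incompletely, so a low expresser can look negative. Even tubulin shows comparable loading, but it cannot tell you how well your target was extracted.

1. Make two 10 mL batches of 50 mM Tris-HCl pH 6.8, 4% SDS, 10% glycerol, 1 mM EDTA, 0.01% bromophenol blue and 5% β-mercaptoethanol. In one, replace 0.6 mL of water with 5 M NaCl. Do not substitute KCl, which precipitates SDS.
2. Harvest both lines in exponential growth, wash twice in cold PBS, and divide each into two equal pellets. Kc167 is your positive control.
3. Lyse one pellet in each buffer at about 50 µL per million cells, with identical sonication and heating.
4. Load equal cell equivalents on one gel. Salt can distort lanes, so measure whole bands at unsaturated exposures and normalize to tubulin.
5. If salt reproducibly reveals or strengthens the band, adopt it for all samples and confirm the band by RNAi. Look for remaining losses by titrating salt and re-extracting any insoluble material.

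The evidence for salt is qualitative and limited to one protein, RGC-32, so your paired lanes must decide whether it helps here. If they match, keep your buffer and report the protein as undetectable under the conditions tested.

A specific S2 band would mean that you are explaining low expression rather than none. If it is still weak relative to the mRNA, run MG132 treatment and a cycloheximide chase using the improved buffer, since changes below the detection limit are invisible. Include a short-lived control protein and finish before the cells start dying. Scarce, stable protein that fails to accumulate with MG132 supports reduced translation, although it does not measure synthesis directly.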